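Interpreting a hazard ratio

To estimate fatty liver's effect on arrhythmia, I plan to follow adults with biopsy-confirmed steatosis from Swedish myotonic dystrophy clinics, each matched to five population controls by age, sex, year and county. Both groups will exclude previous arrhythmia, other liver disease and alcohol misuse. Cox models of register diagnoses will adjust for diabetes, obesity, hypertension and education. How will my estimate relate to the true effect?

A Cox model attributes to the exposure any difference in risk that matching and adjustment leave behind. Your steatosis patients come from myotonic dystrophy clinics, whereas almost none of your controls will have that disease. Myotonic dystrophy promotes fatty liver and directly causes conduction defects and arrhythmias, and routine cardiac monitoring in these clinics detects additional cases. Neither your covariates nor excluding previous arrhythmia removes this.

Your hazard ratio will therefore probably greatly overstate fatty liver's effect, and could be large even if there is none. Compare patients with and without steatosis within the same clinics, accounting for dystrophy type and severity, or recruit steatosis patients from the general population.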